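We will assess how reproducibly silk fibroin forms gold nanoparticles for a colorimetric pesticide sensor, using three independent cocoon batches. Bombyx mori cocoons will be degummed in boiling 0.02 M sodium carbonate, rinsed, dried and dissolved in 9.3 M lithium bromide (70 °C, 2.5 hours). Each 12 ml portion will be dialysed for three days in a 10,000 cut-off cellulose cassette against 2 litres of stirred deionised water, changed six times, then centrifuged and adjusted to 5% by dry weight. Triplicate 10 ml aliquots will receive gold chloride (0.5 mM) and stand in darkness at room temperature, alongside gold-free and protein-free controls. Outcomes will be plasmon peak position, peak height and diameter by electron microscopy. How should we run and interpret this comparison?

Let's follow the fibroin first. Degumming removes sericin, and both boiling and hot lithium bromide shorten the chains. Small fragments leave during dialysis and aggregates stay in the pellet. Adjusting to 5% corrects for lost mass but not chain length, so we fix the heating times.

Could lithium bromide travel with it? Bromide binds gold and would matter as it approached our 0.5 mM. But each bath dilutes it roughly a hundredfold, even with cassette swelling, so six changes leave far less than that, even with incomplete equilibration. We can dismiss it.

Next comes the gold, which can remain as protein-bound ions or become particles. We have roughly 30 mM tyrosine, ample reductant, but it works slowly in darkness without added alkali. An early peak height could therefore reflect rate more than yield, so we record pH and follow the spectra over days, watching for gelling.

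We can run the comparison as planned, using a common endpoint once the spectra level off. We subtract each batch's gold-free spectrum and expect a peak around 520–540 nm, with none in the protein-free control. Then we compare variation between the three batches with variation among aliquots. Agreement in peak position, height and diameter supports reproducible synthesis, while differences reflect the cocoons and their processing together.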